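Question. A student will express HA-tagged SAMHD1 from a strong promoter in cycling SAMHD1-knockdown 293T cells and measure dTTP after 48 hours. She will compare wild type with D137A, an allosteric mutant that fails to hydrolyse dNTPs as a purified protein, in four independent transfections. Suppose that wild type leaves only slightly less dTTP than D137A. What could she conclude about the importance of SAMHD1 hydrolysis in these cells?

Model answer. Her comparison has no condition in which the activity is known to be missing. When a reference that is assumed to be off is partly on, it already contains some of the effect, and the measured difference shrinks. In plant cells, an inducible auxin gene can leak enough to promote growth without inducer, so that inducing it seems to achieve nothing.

If D137A resembles that uninduced culture, both of her samples are depleted. She might dismiss hydrolysis as minor when it is lowering dTTP in every dish.

She can therefore conclude only that the two proteins leave similar pools. SAMHD1 regulatory mutants that look dead in a tube can deplete dNTPs when overexpressed, with D137A intermediate between empty vector and wild type. The explanation is unsettled and findings vary between labs, so she must check. She should add empty vector and equally expressed D207N, a catalytic-site mutant, confirm that these two agree, and measure both original constructs against D207N.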